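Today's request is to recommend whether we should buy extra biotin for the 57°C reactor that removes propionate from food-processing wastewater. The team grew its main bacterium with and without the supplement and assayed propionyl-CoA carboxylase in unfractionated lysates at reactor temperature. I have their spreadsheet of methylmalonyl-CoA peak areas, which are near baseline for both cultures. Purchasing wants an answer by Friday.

Most people would compare those areas and declare biotin useless. Yet hot lysate can strip CoA from the product so quickly that active and inactive preparations look alike, even with nothing flowing toward succinate.

Before advising, I need to see the released methylmalonate. I'll request time courses with [¹³C]bicarbonate, including blanks lacking ATP or propionyl-CoA, then gently dry and silylate the samples for GC-MS. My readout will be [¹³C]methylmalonate above natural abundance. That can establish activity, but I'll rank the cultures only after calibrating recovery and counting surviving thioester and any downstream products.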